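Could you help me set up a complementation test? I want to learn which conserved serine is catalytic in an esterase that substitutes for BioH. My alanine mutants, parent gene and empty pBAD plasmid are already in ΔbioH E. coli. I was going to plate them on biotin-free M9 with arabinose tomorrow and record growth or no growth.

Make your call on biotin-free M9 with 0.2% glycerol and no arabinose, provided the parent gene supports good growth there and the empty plasmid does not. Cells need so little biotin that an overproduced mutant can sometimes sustain them even without its catalytic serine.

Run a 0.02% arabinose plate alongside. A mutant that grows only on that plate is a strong nucleophile candidate, and one that fails on both stays in contention. If the parent itself requires induction, raise arabinose gradually from zero and score at the first level that suffices.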